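A negative result covers only the forms that a test can see. When papillomavirus inserts into human DNA, its circular genome breaks, and PCR can detect this as lost signal. A short PCR target misses breaks elsewhere, however, so integration is undercounted until more regions are examined.

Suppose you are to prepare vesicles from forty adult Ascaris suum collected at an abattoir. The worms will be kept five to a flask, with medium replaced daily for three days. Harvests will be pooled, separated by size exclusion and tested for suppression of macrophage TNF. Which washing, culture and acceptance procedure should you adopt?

Accepting a harvest means ruling out diverse contaminants, and each test leaves gaps. Agar and endotoxin assays correspond to the short target, and mycoplasma to the breaks outside it: they seldom grow on routine plates and lack lipopolysaccharide. They can follow vesicles through purification and stimulate macrophages, potentially obscuring suppression. Wider testing suffices to improve a PCR survey, but here you also need a drug, because the customary mixture can leave mycoplasma alive.

1. Prepare saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B.
2. Wash worms at 37 °C, four times for 15 minutes and then three times for an hour.
3. Culture in serum-free RPMI with all four drugs at half strength, renewed daily.
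4. Plate every harvest, assay it specifically for mycoplasma, and pool it only if both results are negative.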